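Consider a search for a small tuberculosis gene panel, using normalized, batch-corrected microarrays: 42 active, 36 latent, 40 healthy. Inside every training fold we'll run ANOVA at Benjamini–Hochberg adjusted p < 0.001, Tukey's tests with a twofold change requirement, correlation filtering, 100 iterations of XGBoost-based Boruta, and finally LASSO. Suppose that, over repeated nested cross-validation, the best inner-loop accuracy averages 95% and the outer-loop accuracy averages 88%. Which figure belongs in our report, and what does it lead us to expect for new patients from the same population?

Your two figures measure different things. The inner score was used to choose the winning settings, so it benefits from selection luck. The outer score comes from patients who played no part in that choice. Because ANOVA, Tukey filtering, correlation filtering, Boruta and LASSO all run within training folds, any overfitting they cause is already paid for in the outer result.

The step that could cross that boundary is preprocessing. Normalizing and batch-correcting all arrays together shares a little information with held-out samples, but without disease labels this is unlikely to move accuracy much. Correction that used the diagnoses would need redoing within folds, though nothing you describe suggests that. Correlated genes may also swap in and out between folds, which affects the panel's membership much more than its accuracy.

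Report 88% as the estimated accuracy of the whole procedure, with per-class results, since latent and healthy participants will probably be hardest to separate. The 95% is only a tuning score. Build the final panel by running the same procedure on all 118 samples, and expect about seven in eight new patients to be classified correctly, give or take roughly six percentage points, with comparable processing and a similar class mix.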